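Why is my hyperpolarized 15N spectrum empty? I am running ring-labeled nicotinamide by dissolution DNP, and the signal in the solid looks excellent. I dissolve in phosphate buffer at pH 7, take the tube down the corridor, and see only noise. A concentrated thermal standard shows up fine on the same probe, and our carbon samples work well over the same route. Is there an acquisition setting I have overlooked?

The pH of 7 during that corridor walk is the giveaway. Although far above the ring pKa, it still lets this nitrogen relax within seconds at low field. Switch to ordinary water with 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, and make sure the dissolved sample travels at pH 12–13. Mild base helps less. No protective agent or transport magnet is required, while heavy water fails at neutrality and can make alkaline samples worse. Not every lab finds the same, so try both pH values on your own route.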